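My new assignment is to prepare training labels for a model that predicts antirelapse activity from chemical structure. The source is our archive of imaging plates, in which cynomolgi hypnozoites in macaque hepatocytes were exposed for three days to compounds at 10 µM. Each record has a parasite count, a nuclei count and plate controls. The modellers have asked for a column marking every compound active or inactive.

The usual approach is to threshold inhibition and label everything below it inactive. Its flaw is that the count reflects parasite removal, which seems to need functioning liver cells. At a toxic concentration, damaged hypnozoites may stay in place. I could be teaching the model that a potent compound is useless merely because we overdosed it.

So I will split on nuclei first. Records down by about a fifth or more against vehicle get no label yet, whether their parasite counts are high or low. Low counts there may be nonspecific, and high counts may conceal activity.

I will request those compounds at 1 and 0.1 µM, followed by full duplicate titrations for any that respond. They earn an active label only through repeatable inhibition with no host loss. Anything we cannot rerun stays out of training.

This behaviour is known from one vivax platform, and I cannot assume its size in our system. I will overlay parasite and nuclei curves from archived titrations to see whether counts turn upward where cells begin to suffer.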